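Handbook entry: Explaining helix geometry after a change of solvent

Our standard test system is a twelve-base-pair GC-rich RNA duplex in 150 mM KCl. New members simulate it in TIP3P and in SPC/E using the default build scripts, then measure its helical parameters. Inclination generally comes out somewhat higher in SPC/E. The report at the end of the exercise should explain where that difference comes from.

Most people first map the groove water. That cannot identify the cause, because the scripts also switch ion parameters. The SPC/E potassium binds more at phosphates and in the major groove, even at the same 150 mM, and is the likely main cause.

1. Run each water with each ion set, because only this separates them. Use mismatched pairs solely as controls.
2. Match box size and ion numbers, since these alter binding.
3. Average inclination over the central eight pairs to avoid fraying, and run replicates to measure noise.
4. Within each water, subtract inclination with TIP3P ions from inclination with SPC/E ions. The mean of these two differences is the ion effect, and the rest of the original gap is the water effect. Disagreement beyond noise indicates an interaction.
5. Count K⁺ within the first minimum of the distance to the nearest RNA atom, near 3.5 Å, to check that binding and inclination both follow the ion set.

Supporting evidence is limited, so report your own split.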